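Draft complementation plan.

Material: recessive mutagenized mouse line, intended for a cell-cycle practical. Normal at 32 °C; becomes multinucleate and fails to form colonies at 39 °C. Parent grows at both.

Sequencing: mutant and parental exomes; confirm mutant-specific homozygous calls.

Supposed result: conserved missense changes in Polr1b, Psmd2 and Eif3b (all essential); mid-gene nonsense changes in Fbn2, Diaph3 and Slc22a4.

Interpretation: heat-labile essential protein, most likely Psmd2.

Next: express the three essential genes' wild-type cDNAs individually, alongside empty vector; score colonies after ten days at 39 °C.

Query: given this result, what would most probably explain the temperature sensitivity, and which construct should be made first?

What does the phenotype tell me? Multinucleate cells have usually kept copying their DNA and entering mitosis but failed to divide. That points to cytokinesis.

Do the three essential genes fit? A failing Polr1b should starve cells of ribosomes. A failing Eif3b should cut translation. I would expect both to stall growth, mostly with one nucleus per cell. Psmd2 is more plausible, since mitosis needs proteolysis. But proteasome failure should mainly cause arrest and death. Conserved missense changes can also be passengers in a mutagenized line.

Must temperature sensitivity come from a heat-labile mutant protein? No. A cell can lose a protein entirely and cope until heat strains whatever covers for it. A null allele then gives a conditional, recessive phenotype. So I cannot discard the nonsense changes just because the cells grow at 32 °C.

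Does any of those genes fit? Fbn2 encodes a matrix protein and Slc22a4 a transporter. Neither has an obvious role in division. Diaph3 encodes the formin mDia2, which builds actin filaments for the contractile ring. A mid-gene stop should remove or break its actin assembly domain, and may trigger decay of the transcript. The call is homozygous, so no good copy remains.

Could cells divide without it? I think they could at 32 °C, with other formins supplying enough actin. That backup may fall short at 39 °C. This part is my inference, and rescue would test it. The planned three constructs could all fail without revealing the cause.

My leading explanation is therefore loss of Diaph3, leaving cytokinesis sensitive to heat. I think it clearly more likely than Psmd2. Make wild-type Diaph3 cDNA first. Keep expression modest, since excess formin can disturb actin. Compare it with empty vector at both temperatures, scoring nuclei per cell as well as colonies.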